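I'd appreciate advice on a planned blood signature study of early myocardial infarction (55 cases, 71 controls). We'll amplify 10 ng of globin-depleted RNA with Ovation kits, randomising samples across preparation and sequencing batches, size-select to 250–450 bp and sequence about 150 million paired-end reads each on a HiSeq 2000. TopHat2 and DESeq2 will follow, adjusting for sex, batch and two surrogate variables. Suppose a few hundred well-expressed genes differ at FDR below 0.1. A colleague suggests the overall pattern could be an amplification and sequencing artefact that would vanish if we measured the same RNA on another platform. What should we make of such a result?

Your colleague's suggestion can be weighed by following a transcript from the tube to the count table. Globin depletion removes some other RNA along with its target. Ovation priming and amplification then copy some sequences better than others, size selection discards fragments outside your window, and cluster formation favours certain base compositions. Finally, TopHat2 loses or misplaces some reads, especially among similar genes. These steps can considerably distort one gene's abundance relative to another's.

Your comparison, however, is of the same gene between people. A transcript recovered at half efficiency in both groups keeps its fold difference. To manufacture a few hundred differences, the losses would have to track case status, and randomising preparation and sequencing batches removes the main route for that. Batch and surrogate-variable adjustment add protection. Random loss during amplification matters for rare transcripts, but well-expressed genes contribute many molecules to 10 ng, and your depth makes counting noise small.

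The remaining route is a difference in the starting RNA that interacts with the chemistry. If case samples were systematically more degraded, for example, amplification could turn that into apparent expression changes. Nothing you describe suggests this, and it would probably leave traces in integrity scores, gene-body coverage, or fold changes that follow transcript length or GC content. Those are easy to inspect in your existing data.

I would take the result as a real overall difference between the groups' RNA, and expect another platform to show mostly the same directions with well-correlated fold changes. Some genes will fail, since your threshold allows roughly a tenth of the list to be false discoveries, and selected effects tend to shrink on remeasurement. Wholesale disappearance is unlikely. Whether the signature reflects susceptibility, treatment, cell composition or the consequences of infarction is a separate question, which measuring the same RNA again would not settle.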